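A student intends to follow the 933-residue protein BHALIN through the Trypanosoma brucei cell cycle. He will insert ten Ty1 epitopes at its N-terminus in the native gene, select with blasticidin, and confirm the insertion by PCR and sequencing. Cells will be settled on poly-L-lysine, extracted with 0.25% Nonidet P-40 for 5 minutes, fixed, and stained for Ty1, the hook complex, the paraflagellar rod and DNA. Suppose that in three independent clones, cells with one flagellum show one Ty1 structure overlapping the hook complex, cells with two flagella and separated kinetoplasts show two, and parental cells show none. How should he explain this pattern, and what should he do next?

I'll start with what the preparation assumes. Brief detergent extraction was developed for trypanosome cytoskeletons, and it relies on the structure of interest staying attached while membranes and soluble proteins wash away. The hook complex has exactly that property, and a discrete signal surviving extraction suggests that BHALIN shares it. A soluble pool would be lost, which limits what I can say about total protein, but that would hardly create a focus that doubles with the flagellum.

Next I wonder about the tag. Tagging relies on the chosen terminus tolerating an addition, and ten Ty1 epitopes add roughly a hundred residues or more. They could cover a targeting or binding site, and independent clones would all share that defect. But I would expect failed targeting to give diffuse, extractable protein or irregular aggregates. To mislead him here, the tag would have to send the protein to one particular structure and make it follow that structure's duplication, at roughly native expression. That seems unlikely. A subtle loss of function could be hidden by the untagged allele, but it wouldn't undo the localisation. The blank parental cells also rule out antibody cross-reaction as a reasonable explanation.

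I would therefore have him explain BHALIN as a detergent-resistant cytoskeletal protein at or closely beside the hook complex, which is present at both the old and new complexes after they duplicate with the flagellum. Each daughter then inherits one. Overlap by light microscopy does not establish direct binding.

Next he should score cells by kinetoplast and nucleus number and new flagellum length to establish when the second structure appears, and stain unextracted cells for any soluble pool. Expansion or immunoelectron microscopy with hook and collar markers would refine the position. Inducible RNAi, following growth, hook complex assembly and flagellar pocket shape, would then test what the protein does.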